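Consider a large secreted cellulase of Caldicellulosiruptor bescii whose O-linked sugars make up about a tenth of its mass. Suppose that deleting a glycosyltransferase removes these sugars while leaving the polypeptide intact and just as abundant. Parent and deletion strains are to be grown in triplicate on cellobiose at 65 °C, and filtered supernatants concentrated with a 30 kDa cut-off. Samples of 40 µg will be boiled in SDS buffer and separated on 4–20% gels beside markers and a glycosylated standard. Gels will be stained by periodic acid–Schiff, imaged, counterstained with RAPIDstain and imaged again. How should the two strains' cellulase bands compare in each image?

Periodic acid oxidises neighbouring hydroxyl groups on sugars to aldehydes, which react with Schiff reagent to give a magenta colour. The first image therefore reports carbohydrate attached to protein. RAPIDstain is a Coomassie-type stain that binds the polypeptide, so the second image shows proteins whether or not they are glycosylated. Boiling in SDS leaves O-linked sugars attached but releases noncovalently bound ones, and residual cellobiose is too small to be retained in the gel. The cellulase is far above the 30 kDa cut-off with or without its sugars, so both forms should be recovered.

Glycans also slow migration, because they add bulk while binding little SDS. Removing a tenth of the mass would take an illustrative 200 kDa protein to 180 kDa, a modest shift that should be visible in adjacent lanes of a 4–20% gel. The apparent change may be somewhat larger, since glycoproteins often run anomalously slowly.

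In the periodic acid–Schiff image, the parent should show a clear magenta cellulase band in all three replicates, while the deletion strain should show none above background. The glycosylated standard should stain, confirming that the reaction worked. After counterstaining, both strains should show a cellulase band with broadly similar protein staining, although the parent's may look darker or more purple from retained magenta. The deletion strain's band should lie slightly further down the gel and may be sharper.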